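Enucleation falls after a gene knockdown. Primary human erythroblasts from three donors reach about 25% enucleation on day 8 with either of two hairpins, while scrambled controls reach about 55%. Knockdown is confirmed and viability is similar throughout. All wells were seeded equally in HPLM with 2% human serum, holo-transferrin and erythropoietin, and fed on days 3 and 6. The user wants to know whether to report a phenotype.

Blaming the culture medium would wrongly dismiss this phenotype. A rate near 25% does cast suspicion on the base when cells differentiate in IMDM, which can roughly halve day 8 enucleation even with plasma present. These wells already contain human plasma-like medium with sufficient supplements, and their controls enucleate well, so no medium comparison is needed. Compare each hairpin with its donor's control as usual, calculate yield as viable count × enucleated fraction ÷ cells seeded, and check cytospins. Report that the knockdown reduces day 8 enucleation.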